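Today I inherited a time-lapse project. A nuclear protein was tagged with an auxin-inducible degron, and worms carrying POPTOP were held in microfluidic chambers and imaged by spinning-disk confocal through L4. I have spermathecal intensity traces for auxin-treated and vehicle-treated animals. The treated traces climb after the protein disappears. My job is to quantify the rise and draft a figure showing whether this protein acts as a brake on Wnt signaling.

Before drawing an inhibitory arrow, I should ask what else makes these traces climb. In this tissue, the multicopy reporter can follow nuclear POP-1 upward. Even removing LIT-1, an activator that drives POP-1 out of nuclei, can lift it two- to threefold. Better time resolution won't separate stronger signaling from failed export, so most of my effort belongs in steps 3 and 4.

1. Reports from other labs disagree, and timing matters, so I need to see how reduced lit-1 function behaves in our chambers on our schedule. I will include sys-1 RNAi, which should leave about a tenth of the signal. Each background-corrected trace gets divided by stage-matched controls, whose scatter sets my threshold.
2. I will label the result "reporter increase" and repeat the depletion under pop-1 or sys-1 RNAi. The rise should disappear, but that won't show that endogenous targets respond similarly.
3. I will film GFP::POP-1 and LIT-1::GFP in the spermatheca, using separate strains. If nuclear POP-1 climbs while LIT-1 falls, I will suspect defective export. A lysate could average that away.
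4. I need a fate readout, and the gonad lacks validated targets. I will count seam cells after depletion that reaches the seam and starts early, or use maternal RNAi, diluted if the gene is essential. A drop below 16 per side suggests unsignaled anterior fates, whereas roughly 35–45 suggests that POP-1 repression has failed.
5. Counts alone are ambiguous, so I will also calculate posterior/anterior nuclear GFP::POP-1 in seam sisters. Movement from around 0.75 toward 1 means lost asymmetry.

If POP-1 accumulates and seam cells decline, my legend will say the protein probably restrains POP-1 and may support signaling. I will note that seam evidence is indirect and increased SYS-1 remains possible. Without supporting evidence, the figure gets no arrow.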